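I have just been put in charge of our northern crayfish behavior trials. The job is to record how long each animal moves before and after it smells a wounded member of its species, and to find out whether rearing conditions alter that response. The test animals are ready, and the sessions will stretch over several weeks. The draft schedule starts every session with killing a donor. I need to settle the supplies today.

If I change donors every session, I can never separate donor from day. I also don't need to, since promptly frozen wound rinse lasts roughly a month and works even at one donor per 10 L of dosing solution. I will rinse the cuts of three donors with 100 mL per animal, mix the rinses, and store single-day tubes at −20°C at once. Each tube gets diluted tenfold after thawing and used within 3.5 hours. Experience elsewhere is mixed, so I will test my batch against water from the first session to the last.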